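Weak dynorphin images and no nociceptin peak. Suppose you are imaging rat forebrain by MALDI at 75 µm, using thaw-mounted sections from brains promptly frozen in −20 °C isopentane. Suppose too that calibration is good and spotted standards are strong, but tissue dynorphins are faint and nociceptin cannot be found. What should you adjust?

Look at tissue collection before retuning the laser. This preparation makes many intact neuropeptides about two- to sixfold weaker than they are after heat stabilization, and leaves nociceptin undetected, even with a delay of only one minute. The chief suspect is enzymatic cleavage after death, possibly alongside differences in extraction or ionization.

The remedy is to heat fresh brain to 95 °C in a conductive stabilizer, then freeze it and store it at −80 °C. Heating can produce slight compression and small voids that are tolerable at 150 µm but might matter at 75 µm.

To find out, heat one hemisphere and freeze the other at the same postmortem delay. Image both on a single slide sprayed with an isotope-labeled peptide standard. Compare dynorphin A(1–8) with its fragment A(2–8), and examine the fine anatomy.

If the parent does not improve, keep freezing, report fragment-to-parent ratios and treat missing peaks as inconclusive. If it improves but the anatomy suffers, heat and use coarser pixels. If the parent rises, the fragment falls and the anatomy holds, adopt heating at 75 µm.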